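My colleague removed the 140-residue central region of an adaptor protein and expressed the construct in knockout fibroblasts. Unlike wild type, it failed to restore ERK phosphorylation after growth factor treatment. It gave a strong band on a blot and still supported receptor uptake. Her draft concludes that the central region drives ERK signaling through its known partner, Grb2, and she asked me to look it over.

So far, she can only call the mutant inactive for ERK signaling. A cut this large can disable an intact neighboring element while sparing expression and uptake. Before crediting the region or Grb2, she should cover it and both flanks with contiguous deletions of 10 to 25 residues, and test fragments lacking it. If only a flank is required and that flank works alone, the activity belongs there. Wherever a small deletion abolishes activity, she should insert scrambled or unrelated sequence of equal length, assaying signaling and uptake separately. Whichever activity returns probably needs that segment for spacing.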